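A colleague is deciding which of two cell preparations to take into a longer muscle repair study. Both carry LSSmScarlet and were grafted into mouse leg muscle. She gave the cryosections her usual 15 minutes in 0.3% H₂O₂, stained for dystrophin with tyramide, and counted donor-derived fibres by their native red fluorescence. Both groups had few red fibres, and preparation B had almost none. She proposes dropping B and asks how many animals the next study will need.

Postpone both decisions and recount on spare sections that have never touched peroxide. The 0.3% block is enough to extinguish LSSmScarlet within 15 minutes at room temperature, so a successful graft could look empty.

Treating both groups alike does not rescue the ranking. If any fluorescence survives, the strongest expressers are the ones that stay visible. Preparation B could have engrafted just as well while making less reporter, and a sample size calculated from these counts would inherit that distortion.

For the repeat, omit the peroxidase block and reveal dystrophin with a secondary carrying a far-red dye. Begin with one section, photographing the same fibres before and after the whole procedure at fixed settings, alongside a section kept in buffer. Divide background-subtracted intensity afterwards by its starting value, and check that faint fibres are still detected. If only treated sections remain, try an antibody validated against LSSmScarlet, raised in a different species from the dystrophin primary, and confirm that its epitope survives. Choose the preparation and plan animal numbers from the new counts.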